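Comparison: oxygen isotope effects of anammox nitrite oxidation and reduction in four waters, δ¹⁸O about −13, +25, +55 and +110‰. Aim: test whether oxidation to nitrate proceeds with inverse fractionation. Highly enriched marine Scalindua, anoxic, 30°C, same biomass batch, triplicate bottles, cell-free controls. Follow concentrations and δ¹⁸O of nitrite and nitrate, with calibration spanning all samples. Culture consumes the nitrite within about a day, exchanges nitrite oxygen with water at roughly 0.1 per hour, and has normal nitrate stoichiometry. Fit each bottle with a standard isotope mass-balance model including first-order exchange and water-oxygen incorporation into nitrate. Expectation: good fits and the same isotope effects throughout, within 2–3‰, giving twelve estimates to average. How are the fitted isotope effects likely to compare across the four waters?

Intrinsic isotope effects should not depend on the water's δ¹⁸O, so the issue is whether the fits will recover them equally well. Shared biomass and temperature limit biological differences, the calibration covers the enriched samples, and cell-free controls measure abiotic exchange.

The water, though, is also a tracer for every route by which its oxygen enters nitrite or nitrate. At 0.1 per hour, exchange has a half-time of about seven hours, so nitrite moves most of the way towards equilibrium while it is being consumed. Assuming a common nitrite stock, the starting distance from equilibrium differs by over 120‰ between treatments. In the heaviest water, exchange will probably dwarf the kinetic signal.

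The model includes exchange, but it must describe it very accurately. Misjudging the exchanged fraction by 0.05 across a 100‰ contrast leaves 5‰ for the isotope effects to absorb. Such an error is plausible if exchange varies with cell activity, or if the nitrite at the enzyme is more exchanged than the bulk pool. Nitrite oxidoreductase is also reversible, so it could carry extra water oxygen into nitrate without changing net yields. Normal stoichiometry does not exclude this, and cell-free controls cannot reveal it.

These errors would scale with the contrast between water and nitrite, producing a trend across waters even with tight triplicates. Good fits would offer little reassurance, because the parameters compensate for one another. In particular, new nitrate records roughly two-thirds of the nitrite oxidation effect plus one-third of the water incorporation effect, so an error in one shifts the other and could change the inferred sign.

I therefore expect the fitted effects to differ systematically among waters, probably by more than 2–3‰, with oxidation especially vulnerable and the largest distortion likely at +110‰. The direction cannot be predicted from these facts, and the twelve values should not be averaged as replicates.

Keep the incubations, but fit all four waters jointly with shared isotope effects, using the water contrast to estimate exchange and the incorporated fraction, and checking for residual trends with water δ¹⁸O. Since that alone will not separate the two effects recorded in nitrate, claim inverse fractionation only if its sign holds across the plausible range of the water incorporation effect.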